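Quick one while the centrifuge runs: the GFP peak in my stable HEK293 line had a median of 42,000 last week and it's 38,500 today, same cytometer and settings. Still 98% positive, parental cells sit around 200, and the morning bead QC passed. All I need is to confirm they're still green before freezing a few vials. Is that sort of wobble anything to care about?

No, that's fine, so go ahead and freeze them. An 8% shift is ordinary variation between days, and your cells are still 98% positive and nearly 200 times brighter than the parental line. Jot down today's median, percentage positive and passage number in the freezer record, so you have something to compare against when you thaw a vial.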